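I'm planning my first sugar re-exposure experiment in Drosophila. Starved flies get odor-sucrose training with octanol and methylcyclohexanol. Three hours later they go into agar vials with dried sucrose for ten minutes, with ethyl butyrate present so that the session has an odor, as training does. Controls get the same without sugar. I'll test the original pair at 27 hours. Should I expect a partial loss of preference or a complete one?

Look at what your second session contains from the animal's side. It offers a familiar reward together with a signal never met before. That is a different event from finding the reward unannounced, and the two needn't have the same consequences for an older memory, however incidental the signal seems to the experimenter.

Ethyl butyrate is that signal. You couldn't work out the direction from first principles, and might even guess that a competing association would add to the loss. In fact, pairing sucrose with a novel odor protects the original memory. So expect little or no loss relative to your controls. With your late test, you could easily misread that as the memory having recovered overnight, although the reduction from sugar alone is still detectable at 27 hours.

Drop the ethyl butyrate and keep the vials. What weakens this memory is sucrose in a housing-type agar vial with no added odor. If you are tempted to mimic training by using the T-maze instead, don't, because memory survives sugar there as well. The vial's advantage is a mystery, and resemblance to training doesn't settle it either way, as both maze-trained and vial-trained flies respond.

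Use 25 ml vials with 3 ml of 1% agar, lined with sucrose-coated or plain paper. Your ten minutes is fine, and five will do. Handle both groups together, well away from the odor bottles, and put them back on sugar-free agar until the test.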